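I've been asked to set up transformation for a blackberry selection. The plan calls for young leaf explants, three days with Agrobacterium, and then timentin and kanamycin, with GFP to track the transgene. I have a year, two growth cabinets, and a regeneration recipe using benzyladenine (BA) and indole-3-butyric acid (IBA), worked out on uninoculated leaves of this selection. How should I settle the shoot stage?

What I know comes from tissue in one condition, and what I want must come from tissue in another. When a procedure is tuned on a convenient stand-in, the tuning can't register anything peculiar to the real material, so even the ranking of the options may be wrong.

My stand-in is a healthy leaf, and my real material is a few infected cells growing under an antibiotic. The recipe could greatly overpromise, and cost me the year. That happens in at least one grapevine cultivar, where IBA suits ordinary regeneration but transgenic shoots come with indole-3-acetic acid (IAA), and more IBA is no substitute. With no known mechanism, I can only suspect it in blackberry.

The way to find out is to compare media after inoculation, with selection on. I'll retain the basal salts and explant type, and confirm that kanamycin suppresses uninoculated leaves. Then I'll run IBA and IAA at 0.1, 0.2, 0.3, 0.4 and 0.5 mg/L, with BA levels bracketing our recipe. The provisional grape optimum, 2.5 mg/L BA with 0.4 mg/L IAA, goes in as just another candidate. I'll build up to about 150 explants each over several infections, never switching hormones between preculture and shoot formation, and adopt whichever gives the most independent GFP-positive shoots per inoculated explant.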